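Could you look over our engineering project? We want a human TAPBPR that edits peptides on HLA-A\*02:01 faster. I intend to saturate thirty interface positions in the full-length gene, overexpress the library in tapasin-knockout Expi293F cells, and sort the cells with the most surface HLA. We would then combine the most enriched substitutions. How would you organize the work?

Bright cells appear in such a sort because TAPBPR partly restores the surface MHC-I lost with tapasin. Overexpressed intracellular TAPBPR does this even as the TN6 mutant, whose binding to folded MHC-I is disrupted, so enrichment in your proposed library would not establish editing.

1. Above all, build the library on a fusion of the luminal domain to the HLA-G transmembrane domain. With that anchor, wild type rescues and TN6 no longer does.
2. Set gates at 24 hours using empty vector and the wild-type and TN6 fusions. Monitor total and surface TAPBPR, and collect cells high in HLA-A\*02:01.
3. Combine substitutions at positions that tolerate mutation. Sort your intracellular library for comparison, and favor changes that enrich more in the fusion.
4. Purify candidate ectodomains and follow fluorescent peptide loading by polarization, using a moderately stable placeholder with little spontaneous exchange. Fit one exponential per TAPBPR concentration and plot apparent rate against concentration.

Good combinations can steepen that slope roughly ten- to a hundredfold over wild type, though other allotypes may gain nothing. Advance the variants with the steepest slopes on HLA-A\*02:01.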